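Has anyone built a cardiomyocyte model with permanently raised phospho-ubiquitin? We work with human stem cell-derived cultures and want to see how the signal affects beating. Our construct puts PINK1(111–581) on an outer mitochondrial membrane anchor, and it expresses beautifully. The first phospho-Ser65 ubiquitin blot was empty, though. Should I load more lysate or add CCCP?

Best answer: Possibly neither will help. Anchored PINK1 can be plentiful yet produce no detectable phospho-ubiquitin even with CCCP, whatever Parkin recruitment reports suggest. Better predictors are delivery through TOM, which anchors bypass, and an intact predicted helix from Ile111 that packs against the C-terminal extension. Compare your construct with wild type and HSP60–PINK1(111–581), ideally in knockout cells, using vehicle or 10 µM CCCP for three hours. Expect those two to activate, but only when depolarized. Other groups' findings conflict, so verify this in cardiomyocytes at several expression levels.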